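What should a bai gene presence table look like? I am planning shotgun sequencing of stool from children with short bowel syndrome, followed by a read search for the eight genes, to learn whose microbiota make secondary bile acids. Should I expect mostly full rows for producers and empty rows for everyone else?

**Best answer:** Expect very few empty rows. In these children, nearly every stool shows baiA, baiB, baiCD, baiF and baiH, including stools with hardly any secondary bile acids. A non-producer can therefore score five out of eight and pass a majority rule, an any-gene rule or a baiCD rule. The informative columns are baiE, baiG and baiI, which turn up only where secondary bile acids are plentiful.

Measure fecal bile acids in a subset that includes non-producers, and set each column against those values. If the five appear regardless, try letting baiE decide. Hits to baiG or baiI strengthen a call, but some true carriers lack one or the other, so do not require them.

Your references must cover divergent carriers, or blank cells will be unreliable. Include Clostridium scindens, Eubacterium sp. c-25, Dorea sp. AM58-8 and the uncultured Oscillospiraceae CAG:103 and UBA11811 before using an 80% identity cutoff. Simply lowering the cutoff can admit baiE-like genes from outside complete operons.

Once baiE tracks your measurements, classify the remaining stools from that column.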